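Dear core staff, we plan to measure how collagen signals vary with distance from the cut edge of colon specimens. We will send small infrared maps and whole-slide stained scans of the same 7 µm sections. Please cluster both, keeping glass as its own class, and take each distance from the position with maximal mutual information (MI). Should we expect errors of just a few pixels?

Your distances depend on which location wins a ranking, and locations differ in ways unrelated to being correct. Where such a difference adds to the score, mistakes run in one direction. Behavioural researchers see this when lingering habit produces the very choices they count as exploration, making habitual people seem curious.

Here the advantage goes to windows containing both tissue and glass, because MI accepts a tissue cluster over glass as correspondence. Some maps could therefore jump from the interior to an edge. Those errors would far exceed a few pixels, and could invent or erase a collagen gradient.

A glass class alone won't prevent this, so we propose restricted mutual information. We will identify background from uncorrected absorbance and near-white stain pixels, then maximize MI + m·log(1−α) + b·log(1 + αm/b). The fractions m and b count pixels that are background in exactly one image and in both, and the last term vanishes at b = 0. With α = 0.25, tissue–glass pairs incur a moderate penalty while tissue matches remain unrestricted. We will report distances only where internal structures align, m is small and the position withstands changes in α and cluster counts.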